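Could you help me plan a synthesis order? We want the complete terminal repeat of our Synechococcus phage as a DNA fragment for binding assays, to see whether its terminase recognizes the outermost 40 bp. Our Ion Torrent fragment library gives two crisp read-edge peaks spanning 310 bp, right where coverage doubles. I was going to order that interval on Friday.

Those peaks form where many library fragments end, so missing terminal DNA shifts both peaks and coverage boundaries inward. Either end could be roughly 75 bp short, which would omit your entire binding target.

Hold the order and treat 310 bp as a likely minimum. Sanger-sequence virion DNA using outward-facing repeat primers 150–250 bp from each peak. Find where the signal roughly halves, and take the base before the untemplated A. Confirm both ends, then order that interval. Simply adding 75 bp is unsafe because evidence for that size is limited.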